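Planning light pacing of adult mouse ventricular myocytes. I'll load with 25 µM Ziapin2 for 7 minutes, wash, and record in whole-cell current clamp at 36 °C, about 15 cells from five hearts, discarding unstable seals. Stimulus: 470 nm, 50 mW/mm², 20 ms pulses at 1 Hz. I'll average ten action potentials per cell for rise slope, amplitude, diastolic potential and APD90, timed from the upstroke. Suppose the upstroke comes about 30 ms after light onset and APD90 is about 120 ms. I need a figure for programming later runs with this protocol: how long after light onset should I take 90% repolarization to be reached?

Let's follow one myocyte through the run. It takes up Ziapin2 into its membrane for seven minutes, is washed, warms to 36 °C and is patched. When the light comes on, its capacitance drops and it briefly hyperpolarises. The light goes off at 20 ms, and the ensuing depolarisation brings it to the upstroke at about 30 ms. From there, its own ion channels carry it through the action potential. Since we time APD90 from the upstroke, we add the 30 ms delay to it. The 20 ms pulse already lies inside that delay, so we don't add it again.

Is the cell in the same state when the next flash arrives? At 1 Hz it has roughly 850 ms after 90% repolarization, which is ample for a mouse ventricular cell to recover excitability. It is illuminated only 2% of the time, and Ziapin2 relaxes back in the dark. Any incomplete recovery is already reflected in timings measured at this same pacing rate.

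What about the minutes spent waiting and being dialysed by the pipette? Some compound could leave the membrane, lengthening the delay, and ionic currents could drift, changing APD90. We would need shifts of tens of milliseconds to alter the working figure materially. Ziapin2 favours the membrane, ten beats take only ten seconds, and later runs use the same loading and recording conditions, so we have no particular reason to expect a systematic shift that large.

We should therefore take 90% repolarization as occurring about 150 ms after light onset, from 30 plus 120 ms, which is about 130 ms after the light goes off. That is a typical value, so if a later event must follow repolarization in every cell, we add a margin based on the spread we record.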